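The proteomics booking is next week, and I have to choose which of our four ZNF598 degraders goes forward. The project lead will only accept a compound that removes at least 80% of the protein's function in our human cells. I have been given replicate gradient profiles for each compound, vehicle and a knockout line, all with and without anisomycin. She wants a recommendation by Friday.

Most people would first look for vanishing halfmer shoulders. Those persist in anisomycin-treated knockouts, so I could reject even a perfect degrader. I will instead score suppression of the shift from polysomes into both 60S and 80S.

For each region's fraction of total ribosomal absorbance, Δ is stressed minus unstressed, and inhibition is 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). I will average regions whose controls separate clearly beyond noise, then apply the 80% cutoff. The score is unvalidated for degraders, so I will check that the regions agree before recommending one.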